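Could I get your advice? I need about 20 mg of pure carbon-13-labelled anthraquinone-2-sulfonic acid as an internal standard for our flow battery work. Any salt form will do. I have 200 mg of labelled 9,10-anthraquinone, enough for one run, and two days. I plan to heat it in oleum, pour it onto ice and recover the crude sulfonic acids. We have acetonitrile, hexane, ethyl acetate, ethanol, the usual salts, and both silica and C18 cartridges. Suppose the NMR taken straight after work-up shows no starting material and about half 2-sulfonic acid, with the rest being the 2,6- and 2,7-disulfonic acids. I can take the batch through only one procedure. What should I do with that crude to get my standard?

The crude should contain roughly 140 mg of the 2-sulfonic acid and I need only 20 mg, so I can trade recovery for purity. The NMR, however, describes only the organic part. After an oleum quench, the material will probably also carry a good deal of sulfuric acid, or sulfate if neutralised.

The second sulfonate makes the 2,6- and 2,7-compounds much more hydrophilic than the target. All three are ionic, so silica with hexane and ethyl acetate should leave them at the origin, and ethanol would probably just smear them. Salting out the sparingly soluble sodium 2-sulfonate is attractive, but charge is not the only thing governing solubility. The symmetrical 2,6-salt packs well and could come down too, which is a poor gamble with half the mixture disulfonated and only one attempt.

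C18 uses the difference more directly. The monosulfonate keeps an unsubstituted hydrophobic ring, whereas both disulfonates are charged at each end and should elute earlier. Residual acid could damage the phase, but neutralisation deals with that, and the resulting salt should help retention during loading before washing away. Label loss is no concern because the carbon skeleton stays intact, and little 1-isomer is expected without mercury. The real risk is overloading a small cartridge and getting breakthrough.

I would neutralise the crude to about pH 6 with sodium bicarbonate, dilute until everything dissolves, and load it in water onto a conditioned C18 cartridge of about 20 to 30 g, using portions if ours are smaller. Water should remove sulfate and begin eluting the disulfonates, and a shallow gradient to about 30% acetonitrile should clear the rest before releasing the sodium 2-sulfonate. I would keep every fraction, including the flow-through, and check the dried centre cut of the later band by NMR. I am fairly confident this will give well over 20 mg within two days.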